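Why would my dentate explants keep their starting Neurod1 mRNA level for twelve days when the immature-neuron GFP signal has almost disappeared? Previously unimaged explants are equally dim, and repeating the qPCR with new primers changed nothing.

Most likely both readouts are right, and neurogenesis really has fallen. In cultured postnatal hippocampal tissue, bulk Neurod1 can stay near baseline for two weeks while granule cell production collapses, even though it marks differentiating cells well in vivo. The reason is unsettled, but maturing granule neurons may keep expressing it, whereas Dcx and Pomc reporters switch off. If the young neurons mature or die without replacement, which is common in culture, GFP fades. Normalized qPCR can also stay flat as the whole explant loses cells.

The next possibility is genomic DNA. The Neurod1 coding sequence lies in one exon, so both primer pairs may amplify it. Run no-RT controls, and treat with DNase if they come within about five cycles of your samples.

Less likely, the immature neurons remain but the reporter has faded. To check, measure Dcx, Hes5, Calb1 and GFP in your existing cDNA. Dcx and Hes5 should fall relative to freshly cut tissue, though less steeply than neuron production. Then stain early and day 12 explants for DCX, GFP and Prox1. Losing both DCX and GFP means the immature population has gone. If DCX persists without GFP, count by antibody instead.

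To separate maturation from death, give 10 micromolar EdU for the first day and follow the labeled cells, adding cleaved caspase-3 staining around days 2 to 4. Surviving EdU and calbindin double-positive cells indicate maturation. If they disappear, try serum-free Neurobasal-A with B27 or a shorter culture. Either way, use EdU with DCX or Prox1 as your neurogenesis measure from here on, and replace Neurod1 with Dcx for qPCR of untreated explants.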